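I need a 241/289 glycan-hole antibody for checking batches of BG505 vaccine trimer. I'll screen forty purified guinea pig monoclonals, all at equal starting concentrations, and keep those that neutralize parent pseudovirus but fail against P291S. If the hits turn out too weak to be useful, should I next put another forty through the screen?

Uneven expression often explains weak hits, but your concentrations are matched.

Before expanding, consider that a single alteration defines your hits. Functions built on shared structure often fail together. A domain swap meant to stop cleavage of the fly receptor Robo3, for instance, removes a partner's binding instead. Your alteration also blocks antibodies against the adjoining C3/V4 epitope, so a larger screen could deliver a potent reagent that monitors the wrong surface.

Failure against P291S doesn't make an antibody hole-directed. Test old and new candidates against separate 241, 289 and 465 knock-ins, plus mutants at 339, 392 and 357–360. Calculate 100 × parent IC50 / mutant IC50. Set aside those impaired at 357–360 as C3-region, and favour those below 50% at 241 that largely tolerate the C3/V4 changes. Because the 241 glycan can also block fusion-peptide antibodies, confirm your finalist's footprint by negative-stain microscopy.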